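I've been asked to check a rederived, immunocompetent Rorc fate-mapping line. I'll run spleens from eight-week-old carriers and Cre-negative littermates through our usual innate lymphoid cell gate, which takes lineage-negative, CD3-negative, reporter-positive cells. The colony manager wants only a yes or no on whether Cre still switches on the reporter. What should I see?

Autofluorescence shouldn't fool me, since the littermates will show the background. I do notice that a few markers define this gate, and such definitions can collect unrelated cells, much as CD4 staining in rat spleen collects B cells along with T cells.

Here, receptor-dim T cells can be roughly 40–80% of the gate, so reporting it as innate lymphoid cells would require CD5 exclusion.

But that error matters only when the answer depends on cell identity. A glowing T cell demonstrates Cre activity just as well as a glowing innate cell. If the line works, I should see a distinct positive population in carriers and essentially none in littermates. I'll run the existing panel and report whether the reporter switches on.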